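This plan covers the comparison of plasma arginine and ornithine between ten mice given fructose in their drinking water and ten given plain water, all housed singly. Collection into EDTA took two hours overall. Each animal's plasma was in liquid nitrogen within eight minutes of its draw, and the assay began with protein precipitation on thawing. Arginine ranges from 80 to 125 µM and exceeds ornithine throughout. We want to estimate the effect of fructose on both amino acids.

Falsely low arginine and high ornithine can arise when mouse whole blood waits before separation, with two hours on ice sometimes giving values below 20 and above 150 µM, respectively. Here, two hours describes only the session. Every sample was separated and frozen within minutes, so that prolonged hold never occurred.

We will analyze the concentrations as measured. For each amino acid, we will plot individual values, compare groups with Welch's t-test, and report the mean difference with its 95% confidence interval. No handling adjustment or repeat collection is needed.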